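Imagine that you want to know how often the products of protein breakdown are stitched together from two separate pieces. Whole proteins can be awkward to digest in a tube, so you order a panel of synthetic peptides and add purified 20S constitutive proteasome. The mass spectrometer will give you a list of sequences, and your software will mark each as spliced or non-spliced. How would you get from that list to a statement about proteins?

Your list arises in several ways. The proteasome cuts the substrate, and sometimes it joins two fragments. It also cuts faulty chains left over from synthesis, and a piece spanning a missing residue can look just like a splice.

A tube without enzyme never makes those pieces. So subtract that control, but also examine the starting material for faulty chains and strike out products with matching junctions. Confirm the products you care about using an independent synthesis.

Now for the big effect. Among distinct products carrying an original end of the substrate, about half are scored as spliced. Among the others, it's roughly one in eight. In a short peptide those ends count for a great deal, so lumping everything together exaggerates what a protein would give.

Set one minimum length for everything, say eight residues. Ask whether each product contains the substrate's first or last residue, looking at both partners if it's spliced. If so, it's terminal, and otherwise it's internal. Divide spliced sequences by all sequences within each group, and present both fractions.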